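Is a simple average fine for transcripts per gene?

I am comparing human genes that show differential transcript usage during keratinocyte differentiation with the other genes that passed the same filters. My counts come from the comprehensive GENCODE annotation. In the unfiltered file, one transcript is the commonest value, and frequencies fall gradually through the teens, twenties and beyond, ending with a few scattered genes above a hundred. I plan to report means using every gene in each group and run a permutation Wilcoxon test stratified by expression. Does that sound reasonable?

Yes, go ahead with all the genes.

Such means become misleading when an annotation limits how many transcripts it retains. The warning sign is a distribution that halts at a low or round number, often with genes heaped on the final value. Ensembl's release 112 annotation of Atlantic salmon ends at ten, for example, and a technical limit is the suspected reason. There you would interpret ten as "ten or more", report those genes separately and leave them out of every group's mean.

Your unfiltered counts taper gradually and finish with isolated values above a hundred, so there is no such ceiling. Removing your highest counts would just throw away information.

Plot the full range, calculate the ordinary means and run the test once as planned. Adding medians will help readers, since a long tail pulls the mean upward. Your background is also appropriate, because those genes had the two or more isoforms needed to be tested. Describe the outcome as a comparison of annotated transcripts, which may differ from what keratinocytes actually make.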